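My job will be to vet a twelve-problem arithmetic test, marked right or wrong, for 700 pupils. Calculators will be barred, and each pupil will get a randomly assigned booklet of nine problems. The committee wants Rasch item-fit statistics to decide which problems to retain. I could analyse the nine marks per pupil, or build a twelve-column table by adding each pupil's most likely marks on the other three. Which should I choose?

The full table would be convenient, but I would be checking a model against its own forecasts. At first that sounds as if it could only flatter the fit. Yet a probabilistic model also says how often its forecasts should fail, and forecasts passed off as data never do. Being too predictable is itself a way of misfitting.

In a quarter of my cells, no strong pupil would slip on an easy sum, and no weak pupil would solve a hard one. Success would climb too sharply with ability around each problem's difficulty. The committee might throw out good problems on the strength of marks that I supplied.

With five yes/no items and the Q1 test, the consequence is known: filling this many gaps with the likeliest Rasch answer gets a true model rejected most of the time, even when the gaps are random and the model is refitted. With twelve problems and different statistics, I can only suspect similar trouble.

I'll use the nine real marks and fit by marginal maximum likelihood, treating the other three as not administered. To settle the suspicion, I'll simulate pupils from that fit, remove marks according to the booklets, and run both routes. Comparing each with the undeleted simulations will tell me how often it flags a sound problem, and I'll want that figure before recommending any removal.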